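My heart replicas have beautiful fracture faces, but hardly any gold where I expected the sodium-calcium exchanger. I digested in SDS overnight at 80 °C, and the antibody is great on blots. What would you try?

I'd first check that you are scoring the right face. Most exchanger antibodies recognize the large cytoplasmic loop and should label the P-face of sarcolemma and T-tubules. An extracellular epitope normally labels the E-face, which may retain little exchanger, so you might want a cytoplasmic loop antibody instead. Inspect both faces before switching, since the immunogen doesn't guarantee the side.

If neither face labels well, I'd work through these:

1. Digestion may be too harsh, stripping protein from the replica. Compare your protocol with 60 °C and 37 °C overnight in 2.5% SDS, pH 8.3. Dark tissue remnants mean you need more digestion.
2. Fixation, if you used any, may mask the epitope. Use fresh, rapidly frozen tissue or brief fixation in 0.5 to 2% formaldehyde, without glutaraldehyde.
3. The antibody may be too dilute or unsuited to replicas, as many good blotting antibodies are. Try 5 to 10 µg/ml overnight, followed by 5 or 6 nm gold, and never let the replica dry during labeling.

For the quickest diagnosis, split one batch across the digestion conditions and label a piece from each for the connexin43 tail. Gap junctions are recognizable without gold, so blank plaques implicate the preparation or secondary, provided both primaries share a host species. If plaques label well and the exchanger never does, change antibody, then fall back on Tokuyasu cryosections.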